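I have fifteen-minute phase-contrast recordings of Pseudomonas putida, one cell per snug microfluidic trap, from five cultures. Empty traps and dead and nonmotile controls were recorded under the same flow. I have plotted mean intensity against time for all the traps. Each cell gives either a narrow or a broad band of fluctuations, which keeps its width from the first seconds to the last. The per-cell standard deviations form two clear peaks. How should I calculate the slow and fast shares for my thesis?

Score each complete recording and fit a two-Gaussian mixture. That approach overcounts slow cells when trapped bacteria alternate between vigorous motion and long quiet spells, because a low score can then reflect when a cell was filmed. Such switching would make a trace widen and narrow. Yours each hold one width for fifteen minutes, so a single score represents each cell well.

1. Calculate M for each cell by dividing the standard deviation of its full intensity trace by that of an empty trap recorded with the same settings.

2. Score the dead and nonmotile controls in the same way. They show how much signal your setup gives without swimming. Leave all experimental cells in the analysis, since a cutoff at the nonmotile level could remove a large part of the lower peak.

3. Fit p(M) = w × N(M; μ1, σ1) + (1 − w) × N(M; μ2, σ2) to the scores, where N is a Gaussian density and μ1 is the smaller mean. Each cell contributes one value. Overlay the fit on the histogram to confirm that it follows both peaks.

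4. Report w as the slow share and 1 − w as the fast share. If you need labels for individual cells, divide them where the two weighted curves meet between the peaks.

5. Obtain confidence intervals by drawing cultures with replacement, drawing cells within those cultures, and refitting each time. Show the five separate culture estimates too, so readers can judge the biological variation.

6. Note how many slow cells fall within the nonmotile range, because this measurement cannot tell you whether those cells swim weakly or do not swim at all.

In the thesis, give the recording length, flow rate, and trap dimensions beside the result. Describe M as a measure of confined motion, since you would need to track free cells to say how fast either group swims in open liquid.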